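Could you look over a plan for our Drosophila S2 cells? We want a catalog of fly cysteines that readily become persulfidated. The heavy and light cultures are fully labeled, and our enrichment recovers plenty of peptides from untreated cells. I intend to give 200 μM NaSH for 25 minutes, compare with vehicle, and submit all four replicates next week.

Before committing those cultures, pilot vehicle, NaSH, and a polysulfide positive control, 200 μM Na₂S₄ for 30 minutes. Sulfide cannot directly modify reduced thiols, and a short pulse can leave almost every site unchanged where polysulfide raises most. Normalize to unenriched input and compare the distributions. If only polysulfide shifts, NaSH gave no detectable induction. If neither shifts, troubleshoot the assay. For your catalog, make polysulfide the main treatment. Labs differ for untested reasons, and sulfide salts can raise total persulfidation in some cells over 1 to 24 hours, so check yours directly.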